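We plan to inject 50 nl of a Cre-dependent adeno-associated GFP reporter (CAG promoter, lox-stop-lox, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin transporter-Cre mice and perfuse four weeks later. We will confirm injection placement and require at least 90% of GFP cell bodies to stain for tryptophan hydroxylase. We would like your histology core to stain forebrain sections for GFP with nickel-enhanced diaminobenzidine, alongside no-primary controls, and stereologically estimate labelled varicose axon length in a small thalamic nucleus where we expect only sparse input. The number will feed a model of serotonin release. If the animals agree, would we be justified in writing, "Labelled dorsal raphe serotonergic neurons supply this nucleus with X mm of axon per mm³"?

Some thalamic neurons express the serotonin transporter during development, but delivering the reporter locally in adults avoids labelling them through that history. Incomplete infection is also acceptable, since your sentence refers only to labelled neurons, and four weeks should allow GFP to fill long axons.

The harder question is whose axons we would measure. A lox-stop-lox cassette can leak through read-through or loss of the stop during virus production. Your injection contains 2.5 × 10⁸ particles, and CAG is active in non-serotonergic neurons too, so even slight leak could label cells in the raphe and adjacent periaqueductal grey, some of which project to thalamus.

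Does your 90% criterion cover that? It describes cell bodies, whereas the fibres in one sparsely supplied nucleus could come from very few cells. Suppose you label 900 serotonergic neurons and 100 others. If 1% of the former and 10% of the latter project there with similar arbours, about half the labelled axon is non-serotonergic. Nickel enhancement could also reveal fibres from weakly expressing cells overlooked in your cell body count.

No-primary controls would miss this because the GFP is real, and varicosities are not specific to serotonergic axons. All six mice could agree because they share the same bias. Any such excess would then enter your model as serotonin-releasing axon.

So the sentence would not be justified from GFP diaminobenzidine staining alone, and the fibres need identifying within the nucleus itself. I would have us use dual immunofluorescence for GFP and the serotonin transporter there, and estimate the length of double-positive axon by confocal stereology. Use that figure in the model, reporting it as transporter-positive axon from labelled dorsal raphe neurons.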